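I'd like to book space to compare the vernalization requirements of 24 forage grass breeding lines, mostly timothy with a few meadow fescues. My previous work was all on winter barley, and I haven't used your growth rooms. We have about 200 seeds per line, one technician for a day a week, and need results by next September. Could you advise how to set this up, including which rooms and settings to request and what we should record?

I'd request a cold room at 5 °C with 8 hour days and 100 µmol/m²/s of light, and a growing room at 18 °C with 16 hour days and about 300 µmol/m²/s. Unlike winter barley, timothy often heads without cold, and very long days can hide differences between lines. Meadow fescue usually needs prolonged chilling.

Compare 0, 6, 12 and 18 weeks of cold, with 12 plants per line per treatment, since these outcrossers vary within lines. That makes 1,152 plants, needing about 20 square metres of warm bench in 9 cm pots and 10 in the cold. You'll also need a short day nursery at 18 to 20 °C, where plants spend five weeks before chilling, because fescue seedlings respond poorly when very young.

Start by November and stagger sowings so that everything enters long days together in April, with the unchilled controls sown last. Sow about 20 seeds for every 12 plants, randomize in blocks, and ask for automatic watering.

Record tiller number at transfer, heading date, and heads per plant after about 100 days, keeping nonheaders in the data. Don't rely on final leaf number as you might in barley, because in timothy it often stays flat even when cold greatly speeds heading. Timothy stems can also elongate without flowering, so count only heads. Weekly scoring will show the main differences, though a second visit helps at peak heading. Compare lines by the shortest chilling that gives 80% heading and by days gained, stating the daylength with your results. If space is tight, drop the six week treatment.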